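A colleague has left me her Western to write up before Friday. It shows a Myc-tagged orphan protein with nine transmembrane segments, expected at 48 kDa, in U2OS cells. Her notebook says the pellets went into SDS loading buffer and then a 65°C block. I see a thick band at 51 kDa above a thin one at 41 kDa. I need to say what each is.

The customary reading makes the thick band glycosylated and the thin one a fragment, but it trusts sizes that mislead for multipass proteins. Her preparation could have aggregated most of the protein into a band about a quarter above a fast-running, glycosylated monomer.

I will extract fresh membranes in 1% dodecyl maltoside overnight at 4°C, clear them, and give the extract an unheated night in reducing SDS buffer. Beside it I will load matching cells prepared her way. If only hers favors 51 over 41 kDa, the thick band is probably an artifact. Until then, both labels stay provisional.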